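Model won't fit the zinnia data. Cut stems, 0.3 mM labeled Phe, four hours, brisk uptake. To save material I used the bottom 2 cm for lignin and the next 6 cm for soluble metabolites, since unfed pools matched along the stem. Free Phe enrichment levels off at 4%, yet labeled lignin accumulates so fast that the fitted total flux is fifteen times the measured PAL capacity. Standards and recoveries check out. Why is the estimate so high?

Most likely, your 4% isn't the enrichment that supplied the lignin. The lignifying bottom 2 cm meets the feed first and probably captures much of the Phe, so free label can be twentyfold lower above it, even with brisk uptake and matching unfed pools. Underestimating precursor enrichment inflates flux proportionally, so 60% at the base would explain your fifteenfold excess.

To confirm this in zinnia, repeat with rinsed 2 cm segments, including the base, and split each frozen powder for Phe enrichment, lignin labeling and PAL activity. Pool stems if material is tight.

If matched samples still disagree, lignifying cells are probably using xylem Phe while unlabeled stores dilute your extract. Use enrichment in a downstream intermediate, such as coniferyl alcohol, as the model input. Meanwhile, refitting with the feed's enrichment gives a lower bound on flux in the fed base. Feeding Phe may itself speed lignification, so compare doses before calling that flux native.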